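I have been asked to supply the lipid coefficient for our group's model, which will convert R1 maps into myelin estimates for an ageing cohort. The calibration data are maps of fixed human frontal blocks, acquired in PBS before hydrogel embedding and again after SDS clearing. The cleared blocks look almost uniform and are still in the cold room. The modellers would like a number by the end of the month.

Before fitting anything, I need to account for swelling. Clearing can triple a block's volume, and PBS won't reverse that. My coefficient would count dilution as lipid, biasing the cohort's myelin estimates. I'll equilibrate the blocks in 47.5% 2,2′-thiodiethanol (TDE), verify that both tissues regain roughly their starting volumes, and remap them beside a solvent vial. Then I'll run the calibration with each medium's fractional loss, 1 − C(after)/C(baseline), where C is white R1 minus grey R1. Contrast recovery is poorly established, so I must measure ours. Since TDE also affects relaxation, neither coefficient will be purely lipid.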